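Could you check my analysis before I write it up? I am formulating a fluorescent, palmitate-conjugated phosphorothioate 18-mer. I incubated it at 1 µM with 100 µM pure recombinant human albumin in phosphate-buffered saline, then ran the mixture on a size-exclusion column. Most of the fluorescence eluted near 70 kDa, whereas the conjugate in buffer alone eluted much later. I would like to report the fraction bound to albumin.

Assign the 70 kDa peak to albumin, and divide its area by the total recovered probe signal. Your buffer control already excludes free conjugate at that position.

In plasma, this assignment would be unsafe, because the phosphorothioate backbone also binds similarly sized proteins, such as histidine-rich glycoprotein. There you would rank carriers by concentration divided by Kd. Your tube contains only one protein, so nothing else can be the carrier. Check column recovery, and note that complexes dissociating during the run can make the bound fraction read low.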